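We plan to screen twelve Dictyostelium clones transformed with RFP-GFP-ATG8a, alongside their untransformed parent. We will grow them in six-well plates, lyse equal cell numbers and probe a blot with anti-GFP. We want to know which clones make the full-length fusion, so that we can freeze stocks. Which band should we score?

The usual concern is antibody cross-reaction, but your untransformed parent will reveal that.

Accepting or rejecting candidates on one band is risky when a true positive needs some further reaction to produce it. Autophagy measurements with this reporter can fail that way: after NH4Cl treatment, cleavage can leave a joined 54 kDa RFP-GFP pair, so active cells score negative for free GFP.

Your clones may well make that fragment too. But you are asking whether the intact protein is present, and the form its breakdown products take can't change that answer. Run an ordinary anti-GFP blot, and freeze the clones with a clear band near 70 kDa that the parent lacks.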